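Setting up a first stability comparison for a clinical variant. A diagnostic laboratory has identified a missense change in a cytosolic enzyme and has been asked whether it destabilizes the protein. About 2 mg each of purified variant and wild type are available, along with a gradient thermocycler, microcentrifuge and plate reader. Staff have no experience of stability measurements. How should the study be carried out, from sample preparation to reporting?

Use a heat-and-spin assay, which finds the temperature at which half the protein is lost from solution (T50). Run it with and without Ficoll, which mimics the crowded cytosol. Crowding favors aggregation and can reveal a defect hidden in dilute buffer, though how often is unknown.

Exchange both proteins into the same buffer, such as 20 mM HEPES, 150 mM NaCl, pH 7.5, with 1 mM DTT. Spin for 10 minutes at full speed, measure the concentrations and adjust to 1 mg/mL. Freeze spare stock in single-use aliquots. Add three volumes of buffer or 40% (w/v) Ficoll 70 in buffer (viscous, so use a positive-displacement pipette), giving 0.25 mg/mL with or without 30% Ficoll.

First locate the transition in each medium with wild type between 35 and 75°C. Then heat 40 µL aliquots of both proteins side by side for 10 minutes at eight temperatures spanning it, with the heated lid on. Keep matching unheated controls on ice. Chill, then dilute everything fivefold to a final 6% Ficoll, since it slows pelleting. Spin at 16,000 g or more for 20 minutes, and assay 50 µL of supernatant in duplicate by Bradford against a standard curve in 6% Ficoll. Orient the tubes alike, since pellets may be invisible. Three runs on separate days need under 1 mg of each protein in total. If the protein does not precipitate, measure residual activity after heating instead.

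Plot the percentage remaining against temperature and fit a sigmoid for each run. For each medium, report the conditions, both T50 values, their difference with a confidence interval, and the number of preparations tested. A reproducible drop of 2 to 3°C or more supports destabilization in that medium, although this is not a validated clinical cutoff. State that destabilization alone does not establish pathogenicity, and that a normal result leaves catalytic, folding, splicing and expression defects open.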